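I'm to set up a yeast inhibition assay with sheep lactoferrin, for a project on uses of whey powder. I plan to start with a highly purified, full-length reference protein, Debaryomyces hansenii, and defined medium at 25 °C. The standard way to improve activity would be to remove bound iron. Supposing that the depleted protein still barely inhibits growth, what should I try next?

By then I'd have tested one manufacturer's material twice, while hoping to learn about the substance in general. Products differ in ways that their certificates never record, and further work on the same bottle can't reveal that. I remember that one lot of antimycin A can arrest cultured heart-derived cells while others let them divide, for reasons still unknown.

My reference protein could be the quiet lot, and I might write off sheep whey without ever testing it. For bovine lactoferrin, having empty iron sites doesn't guarantee potency. Intact protein can stay around 16 times weaker than fragment-rich dairy powder even at lower saturation, probably because cleavage yields more active pieces. I can only suspect that for sheep.

My next move would therefore be a second source, preferably a dairy-grade sheep lactoferrin. I'd look for fragments in both on gels loaded with 2 and 100 μg, then test each untreated, depleted and loaded, at remeasured protein concentrations up to 1,024 μg/ml. If source matters, the depleted portions should still differ. Since neither survival through dialysis nor reversal by iron would settle the role of fragments, I'd follow with a controlled digest of the intact protein.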